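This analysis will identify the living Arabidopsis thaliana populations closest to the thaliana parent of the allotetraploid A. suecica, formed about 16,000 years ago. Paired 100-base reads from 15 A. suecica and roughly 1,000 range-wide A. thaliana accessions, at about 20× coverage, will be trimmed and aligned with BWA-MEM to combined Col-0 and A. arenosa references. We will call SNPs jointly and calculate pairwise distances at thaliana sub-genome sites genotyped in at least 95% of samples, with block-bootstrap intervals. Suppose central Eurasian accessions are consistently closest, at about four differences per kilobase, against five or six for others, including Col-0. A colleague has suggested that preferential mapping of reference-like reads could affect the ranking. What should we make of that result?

Let's follow one 100-base read from the thaliana sub-genome into the aligner. At five or six differences per kilobase from Col-0, it usually carries zero or one mismatch, occasionally two. BWA-MEM places it easily, helped by its mate. The arenosa reference offers a competing home, but usually a much poorer match. So our read arrives in the right place with its non-reference allele intact.

Reads from highly divergent or rearranged regions can get lost, which is our colleague's point. But those regions largely fail our 95% genotyping filter, and at 20× in mostly homozygous plants, losing an occasional read rarely changes a call.

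How much bias would we need? It would have to create a gap of one or two differences per kilobase, roughly 20–30% of the distance, selectively favouring central Eurasia across many blocks. That is far beyond the likely residual effect. Reference bias also pulls samples towards Col-0, yet Col-0 is among the more distant accessions.

We should therefore accept the ranking: the central Eurasian accessions are the closest sampled living relatives of the thaliana parent of A. suecica. That identifies kinship, though the populations may have moved since the hybrid formed.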